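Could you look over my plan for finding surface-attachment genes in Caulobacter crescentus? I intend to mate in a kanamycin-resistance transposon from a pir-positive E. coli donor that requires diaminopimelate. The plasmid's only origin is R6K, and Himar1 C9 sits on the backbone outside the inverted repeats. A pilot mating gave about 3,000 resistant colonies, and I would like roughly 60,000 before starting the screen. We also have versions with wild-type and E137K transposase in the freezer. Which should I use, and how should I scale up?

Stay with C9 and do more matings.

A weaker enzyme is useful when transposase and transposon must persist together on a replicating plasmid while a rare transformant is expanded. Leaky expression can then destroy donors or disrupt essential genes in every generation. If C9 transformants fail or dwindle in that arrangement, E137K under both promoter and riboswitch control is the place to start.

Your R6K origin needs the Pir protein, which Caulobacter lacks. The plasmid is therefore a suicide vector in your recipient, and there is no carrier line of Caulobacter to maintain. Transposition has to happen before the plasmid disappears, so high activity helps you.

1. Grow the donor from frozen stock with plasmid selection and diaminopimelate. Wash away the antibiotic before mixing it with the recipient.

2. Set up about 25 independent matings under your pilot conditions. At 3,000 colonies each, 20 would meet your target, and the remainder provide a margin. Avoid extra outgrowth, which mostly adds siblings.

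3. Plate on kanamycin without diaminopimelate to eliminate the donor. Include donor-only and recipient-only plates to reveal background growth.

4. Check a couple of dozen colonies by PCR. They should contain the transposon and lack the backbone.

5. Scrape the plates, mix thoroughly, and freeze aliquots. Keep several batches separate for now so that you can see what each contributes.

6. Sequence the transposon-chromosome junctions and count distinct sites. Expect fewer sites than colonies, because some colonies are siblings and Himar1 inserts at TA dinucleotides, which are relatively scarce in this GC-rich genome.

7. Subsample the reads to confirm that depth is adequate, then plot unique sites as batches are added. If the curve is still climbing, do more matings. Once it flattens, pool the batches and begin your attachment screen.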